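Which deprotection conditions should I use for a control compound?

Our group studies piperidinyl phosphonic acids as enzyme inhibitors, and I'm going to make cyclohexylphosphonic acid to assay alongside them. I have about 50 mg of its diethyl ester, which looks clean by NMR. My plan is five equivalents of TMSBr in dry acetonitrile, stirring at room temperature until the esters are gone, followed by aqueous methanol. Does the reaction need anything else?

No, your plan is fine as it stands. The compounds that need more care are the piperidines in your group's series, if they are made from N-Boc diethyl esters. Taking off the Boc group and the esters together with TMSBr can be expected to alkylate some of the ring nitrogen, which is why people put mercaptopropyl silica and triethylamine into those reactions first.

Your control has an all-carbon ring. It contains no amine, and nothing else on it is at risk of alkylation. Adding the silica and base would only give you a solid to filter off and triethylammonium salts to remove.

Use dry glassware and work in a fume hood, since TMSBr is corrosive and reacts with moisture. Drip it into the cooled solution, let the mixture warm up, and leave it until both ethyl groups are off. Then strip the solvent and excess reagent, stir the residue in aqueous methanol to release the acid, and concentrate and dry it for your assay.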